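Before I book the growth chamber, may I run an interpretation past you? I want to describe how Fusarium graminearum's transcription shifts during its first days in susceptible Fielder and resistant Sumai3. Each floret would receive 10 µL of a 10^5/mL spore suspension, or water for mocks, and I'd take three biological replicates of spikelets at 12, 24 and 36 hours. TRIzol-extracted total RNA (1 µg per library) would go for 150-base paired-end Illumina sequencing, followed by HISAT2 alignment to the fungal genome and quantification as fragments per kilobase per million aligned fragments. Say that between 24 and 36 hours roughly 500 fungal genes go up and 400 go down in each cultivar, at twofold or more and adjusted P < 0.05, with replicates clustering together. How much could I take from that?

Let's start with what is in the tube, which is mostly wheat RNA, with a fungal share that grows over time and is probably smaller in Sumai3. Could that alone create our changes? If we divided by all reads, fungal growth would make nearly everything rise. But we align to the fungus and divide by those aligned fragments, so biomass largely cancels. Sparse early libraries will hide weakly expressed genes, especially at 12 hours, but that mainly costs us sensitivity, provided we test on raw counts and keep FPKM for display.

Next, could wheat reads pass as fungal? Paired 150-base reads rarely cross-map between such distant organisms, apart from ribosomal and a few highly conserved sequences. We would need hundreds of genes affected, and our mocks will expose the few that are. Likewise, length and GC biases from library preparation affect a given gene similarly at both times. A few dominant transcripts could shift the scale, but they would have to move it about twofold and would push the calls mostly one way, unlike our 500 up and 400 down.

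So we can take this as real, substantial remodelling of fungal transcription between 24 and 36 hours in both hosts, measured as relative abundance across the sampled fungal population. Similar totals don't mean that the same genes respond, so we would compare the lists and test the cultivar-by-time interaction before claiming a host difference. For the description you want, the design is sound, and we can book the chamber.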